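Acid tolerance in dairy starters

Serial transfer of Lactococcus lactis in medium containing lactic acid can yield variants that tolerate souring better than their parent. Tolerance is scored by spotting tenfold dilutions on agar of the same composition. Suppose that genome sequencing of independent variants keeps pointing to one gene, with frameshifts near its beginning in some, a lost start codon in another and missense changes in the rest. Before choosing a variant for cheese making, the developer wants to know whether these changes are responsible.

Rebuild the exact mutations, including a missense change and an apparent null, at the parent's native locus. Spot parent, reconstructions and evolved variants together on the selecting agar and on unstressed agar. An allele is sufficient when its reconstruction matches its variant.

A deletion serves only as a comparator. Although it often mimics disruptive alleles, those alleles may retain activity, and complete removal can instead make cells more sensitive than the parent. How often this happens is unknown. Agreement on another acid or a reporter does not establish equivalence, so judge it on the lactic acid medium itself.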